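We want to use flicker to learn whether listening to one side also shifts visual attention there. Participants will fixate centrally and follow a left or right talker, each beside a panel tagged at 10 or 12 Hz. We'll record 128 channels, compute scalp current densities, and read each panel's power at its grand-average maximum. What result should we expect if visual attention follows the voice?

That depends on an assumption in your readout, namely that the place responding most will also change most. Proportional growth would make it so. Growth in reach, however, can produce its largest increment where the original signal was faint.

Each panel's maximum should be over the opposite hemisphere. If listening simply boosts that response, expect more power there when the nearby talker is attended. If it redistributes the response, you may see little, and mistakenly decide that vision doesn't follow hearing.

Visual attention sometimes gives contralateral gain, but its effect can also be ipsilateral to the flicker, away from the peak. Greater reach is one unproven account, and I can't predict which pattern listening will produce.

Replace the grand-average maximum with a scalp-wide cluster permutation test. For each panel and participant, subtract the map for listening away from the map for listening towards it. Cluster paired t-values at p < .05, allowing connections across the midline, and evaluate them against at least 1,000 random sign flips of whole maps, correcting for both panels. Plot the two conditions beside their difference to see which hemisphere carries any effect.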